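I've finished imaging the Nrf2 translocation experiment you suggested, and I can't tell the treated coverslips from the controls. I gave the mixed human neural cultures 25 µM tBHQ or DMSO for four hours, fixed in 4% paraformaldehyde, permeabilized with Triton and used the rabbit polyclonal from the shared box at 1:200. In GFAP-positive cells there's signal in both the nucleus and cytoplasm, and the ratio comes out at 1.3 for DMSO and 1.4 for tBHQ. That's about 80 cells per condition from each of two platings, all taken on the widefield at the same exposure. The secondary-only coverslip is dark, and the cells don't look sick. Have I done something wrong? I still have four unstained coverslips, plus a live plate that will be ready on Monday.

Nothing you describe sounds wrong. My best bet is that the antibody is mostly detecting something other than Nrf2, a common problem with these polyclonals. The dark secondary-only coverslip only clears the secondary. I'd treat 1.3 versus 1.4 as no detectable change, with four likely explanations:

1. Nonspecific staining is masking the response. Resting cells degrade Nrf2 rapidly, so controls should be faint and treated nuclei brighter. The fix is an antibody validated for immunofluorescence by knockout or knockdown.
2. The ratio is hiding an increase. Nrf2 can rise in both compartments, and widefield haze flattens differences. Reanalyze your existing images for background-subtracted nuclear intensity in GFAP-positive cells, keeping the platings separate.
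3. The cells responded weakly. Your dose and timing are reasonable, but tBHQ oxidizes in solution, so make it fresh. Antioxidant supplements in the medium may also blunt the response.
4. The controls are already induced. Check whether your medium is based on Advanced DMEM/F12, which can raise basal Nrf2 activity in human astrocytes and may leave tBHQ little to add.

Do the reanalysis now and keep the four coverslips in PBS at 4°C until you have a better antibody.

On Monday, use the live plate to test the response independently of staining. Give triplicate wells DMSO, fresh 25 µM tBHQ or 5 µM sulforaphane, then run qPCR for HMOX1, NQO1 and GCLM at six hours. If wells allow, add a 24-hour point, which suits NQO1 better. Also give a spare well 10 µM MG132 for four hours and stain it beside a DMSO well. This makes Nrf2 accumulate, so unchanged staining points strongly to the antibody, unless Nrf2 is already high.

If tBHQ induces the genes, your treatment works and the problem is detection. If only sulforaphane does, try tBHQ at 10 to 50 µM. If neither does, check whether the controls are already induced by stress or the medium. Compare astrocytes alone in maintenance medium, your medium and Neurobasal/B-27, with and without sulforaphane. If only yours gives a high baseline and no induction, change the basal medium.

Should Nrf2 staining remain unconvincing, stain for HO-1 or NQO1 alongside GFAP after 16 to 24 hours of treatment. That is usually an easier way to show that the astrocytes responded.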